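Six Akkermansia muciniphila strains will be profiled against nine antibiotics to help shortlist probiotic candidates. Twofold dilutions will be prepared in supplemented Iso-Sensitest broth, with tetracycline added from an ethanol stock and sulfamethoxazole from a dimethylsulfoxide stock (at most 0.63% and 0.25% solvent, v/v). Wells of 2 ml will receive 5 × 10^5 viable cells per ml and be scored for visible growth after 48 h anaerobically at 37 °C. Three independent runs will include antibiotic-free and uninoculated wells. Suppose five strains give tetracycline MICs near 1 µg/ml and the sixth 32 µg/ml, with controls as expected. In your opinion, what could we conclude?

We have a 32-fold gap, or five doubling dilutions, where ordinary MIC variation is about one. Let's see whether anything in the setup could produce it.

First we consider the solvents, since an inhibitory carrier would make strains look more sensitive. Dimethylsulfoxide is absent from the tetracycline wells, so only ethanol matters for this comparison. Its maximum of 0.63% is well below the few percent usually needed to stop bacterial growth, and if it is diluted along with the drug, the wells near 1 µg/ml contain far less. To explain our result, that trace would have to stop five strains while the sixth grew in substantially more. That is implausible. A solvent-only well would document the point, but our reading doesn't hinge on it.

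Next we ask whether 48 hours in supplemented broth could weaken the tetracycline through decay or binding to metal ions. Some loss is possible and might shift the absolute MICs by a dilution or so. However, every strain meets the same medium and incubation, and inhibition of five at about 1 µg/ml shows that the drug is active. With matched viable inocula and good growth in the antibiotic-free wells, we have no reason to think this created a 32-fold difference.

So we can conclude that five strains are tetracycline-sensitive under these conditions and that the sixth has markedly reduced susceptibility, reasonably described as phenotypic resistance. Its separation from the others suggests an acquired trait, although the MIC alone cannot identify the mechanism or show that it is transferable. We would keep the five on the shortlist, subject to the other eight antibiotics and routine genome screening, and hold back the sixth while checking for a determinant such as tet(W) and any associated mobile element.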